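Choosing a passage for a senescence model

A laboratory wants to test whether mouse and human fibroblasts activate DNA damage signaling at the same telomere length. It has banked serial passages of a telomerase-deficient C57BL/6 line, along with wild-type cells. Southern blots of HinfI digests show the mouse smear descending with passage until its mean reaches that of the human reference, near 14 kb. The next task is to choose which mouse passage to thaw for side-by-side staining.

The usual choice is the passage whose mean matches the human mean, but this matches restriction fragments and leaves the repeats mismatched. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, sometimes up to 15 kb, whereas human fragments include only a few kilobases. The chosen mouse cells would have much shorter telomeres, and any extra damage could be mistaken for a species difference.

Correct the lengths before thawing anything. Quantify digested DNA from wild-type cells and several passages fluorometrically, load equal amounts on one pulsed-field gel, denature, and hybridize with a telomeric probe. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate each lane's signal, I = ΣODᵢ, and mean, M = I/Σ(ODᵢ/Lᵢ). Fit M = S + kI and check linearity. The intercept S is the length remaining at zero repeat signal.

Choose the passage whose M − S matches the human repeat length, obtained with its own offset or by sequencing. Expect an earlier passage than the raw blot suggests. Where M approaches S, measure the tracts by nanopore sequencing.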